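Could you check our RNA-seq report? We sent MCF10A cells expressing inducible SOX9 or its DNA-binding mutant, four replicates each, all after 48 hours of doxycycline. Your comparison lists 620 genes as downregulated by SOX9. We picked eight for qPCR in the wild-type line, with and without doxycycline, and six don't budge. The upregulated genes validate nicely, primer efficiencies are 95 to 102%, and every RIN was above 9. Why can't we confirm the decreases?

My best bet is that those genes went up in the mutant. The sequencing compared wild type with mutant, whereas your qPCR compares induced with uninduced. In order of likelihood:

1. The mutant has its own activity, perhaps sequestering partners of endogenous SOX9. If so, doxycycline will raise these genes only in that line.
2. The lines differ at baseline, through clonal variation or leaky expression, so the gap will persist without doxycycline.
3. The calls are weak or skewed by normalisation. Check counts and fold changes, and retest well-expressed genes that fall at least twofold.

Run all eight qPCRs on both lines with and without doxycycline, ideally alongside parental cells. If either of the first two explanations holds, sequence all four conditions together and call repression against each line's uninduced control.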